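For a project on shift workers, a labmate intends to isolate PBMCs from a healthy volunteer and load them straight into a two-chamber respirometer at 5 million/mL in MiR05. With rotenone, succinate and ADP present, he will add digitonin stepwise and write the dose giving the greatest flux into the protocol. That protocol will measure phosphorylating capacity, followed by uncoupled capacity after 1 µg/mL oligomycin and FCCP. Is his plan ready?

Picking the greatest flux is customary, but it never tests what that dose does to uncoupled capacity (E). The PBMC response goes up and comes back down, and the evidence, though limited, is that the turning point is too much digitonin. An overdose leaves E lower than ADP-stimulated capacity (P).

His two chambers let him check. He should fill both from one preparation, giving one the candidate dose and the other less, with 3–6 µg per million cells as a starting range. Pyruvate and malate go in with the digitonin. About 15 minutes later, ADP, glutamate and succinate yield P. Oligomycin and an FCCP titration then yield E.

If the lighter dose rescues E or both rates, he should move down. If P falls well short of E, he should try moving up. Agreement alone is insufficient, because heavy overdosing lowers both. A large E deficit at every dose makes it worth trying at most 50 nM oligomycin and checking for FCCP overshoot.

I would approve the protocol once it names the dose with the best-matched high rates and provides for retesting donors whose E/P or P/E is under 0.8.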